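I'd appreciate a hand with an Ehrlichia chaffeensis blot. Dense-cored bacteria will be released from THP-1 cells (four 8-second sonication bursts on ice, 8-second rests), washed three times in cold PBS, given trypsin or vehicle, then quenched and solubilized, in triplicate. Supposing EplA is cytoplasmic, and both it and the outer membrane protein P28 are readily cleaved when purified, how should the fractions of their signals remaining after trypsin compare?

Let's start with what a band measures, which is the amount of protein that still has its epitope and runs at full length. Both proteins can be cut when purified, so the difference between them should come down to access. Trypsin is about 24 kDa, too large for porins, and it would have to cross two membranes to reach cytoplasmic EplA. P28 presents loops directly to the outside, and a cut in one can remove it from the full-length band.

Now we ask whether EplA could disappear without being on the surface. Sonication might breach the bacteria and let trypsin in. To erase the contrast, though, most of the EplA in the washed pellet would have to sit in leaky cells. We are using only 32 seconds of pulsed sonication on ice, the sort of treatment that breaks large host cells and fragile reticulate forms while largely sparing the small, compact dense-cored forms. Bacteria that do rupture spill their soluble contents, and three washes remove those before we split the sample. The remaining EplA is therefore enriched in intact cells, and damage should cost us only a modest fraction.

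We could also lose EplA if trypsin stayed active during solubilization, when everything becomes accessible. That would take substantial surviving activity, which an effective quench followed by prompt heating in sample buffer makes unlikely. Conversely, if trypsin did nothing, both bands would persist, so P28 loss is what makes EplA's survival informative. We needn't expect P28 to vanish, since its membrane-embedded barrel is partly protected.

So, dividing each trypsin signal by its vehicle signal, we expect EplA to retain a much larger fraction than P28. EplA should stay near one, while P28 should fall clearly, by an amount that depends on the digestion conditions. That pattern would show that EplA is protected, although a periplasmic protein would look the same.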